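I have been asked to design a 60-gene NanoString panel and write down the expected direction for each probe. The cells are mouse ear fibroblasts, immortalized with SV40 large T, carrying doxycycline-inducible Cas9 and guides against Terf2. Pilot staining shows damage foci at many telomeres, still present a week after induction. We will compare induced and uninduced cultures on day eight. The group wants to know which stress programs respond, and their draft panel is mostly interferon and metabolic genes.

The draft has no p53 targets, and I could easily justify that by pointing to large T. But large T holds the protein back while leaving the gene in place. Enough inhibition to immortalize a cell may not withstand a week of signaling from many chromosome ends. On a fixed panel, omitting those probes could cost us one of the strongest responses, with no way to recover it from the counts.

First, I will confirm that Trp53 is intact in this line. If it is, I will add Cdkn1a, Mdm2, Gdf15, Ccng1 and Trp53inp1, plus a few senescence markers. My prediction is that Cdkn1a and the targets as a group will be clearly up, and that proliferation will stop. I will mark Mdm2 as up, with less certainty about how far.

Second, I will leave fold changes blank. The evidence behind this expectation is narrow, p53 dependence has not been directly tested, and large T may still blunt the response. A qPCR pilot against uninduced cells will give me our own magnitude.

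Third, I will blot for loss of TRF2 and its partner RAP1, and plate a colony assay. Cells that escape editing could overgrow the rest and dilute the signal.

Fourth, I will check whether the targets move together in the normalized counts, since Cdkn1a can rise without p53. Sixty chosen genes make a poor background for enrichment, so I will save RNA for sequencing and ranked tests of the Hallmark p53 and senescence sets.

Finally, if the metabolic probes stay flat, I will look at those targets before anyone blames large T, and try to repeat the negative result in primary cells. Any respiration follow-up gets divided by citrate synthase activity, because enlarged cells can use more oxygen simply by holding more mitochondria.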